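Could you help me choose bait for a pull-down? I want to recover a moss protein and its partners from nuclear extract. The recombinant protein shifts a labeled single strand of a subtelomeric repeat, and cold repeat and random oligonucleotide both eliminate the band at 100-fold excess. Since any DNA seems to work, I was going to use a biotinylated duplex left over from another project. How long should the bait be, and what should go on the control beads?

Hold off on choosing either, because your spare duplex could miss the protein. At 100-fold excess, even poorly bound DNA can displace a probe, so your gel leaves room for strong selectivity. The untested complementary strand might also make much better bait. First measure apparent dissociation constants by surface plasmon resonance for each repeat strand, their duplex and composition-matched scrambles of equal length. If a preference emerges, use the tightest binder at the tested length, with its weakly bound scramble as the control. If affinities are similar, use any panel member against DNA-free beads.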